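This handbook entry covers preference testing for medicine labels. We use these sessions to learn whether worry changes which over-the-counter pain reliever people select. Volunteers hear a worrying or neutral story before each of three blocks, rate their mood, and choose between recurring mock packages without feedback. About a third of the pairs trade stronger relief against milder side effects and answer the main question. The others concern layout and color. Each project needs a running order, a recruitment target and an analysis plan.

1. Fill the first block with the relief-versus-side-effect pairs. This decision matters most, because a new story can bring worry ratings back up while its hold on selections keeps slipping. An even three-way split may forfeit a third to a half of the effect. Admit only indispensable fillers, and let any overflow open block two. Layout and color pairs follow, where their sensitivity to mood may be understated.

2. Calculate the dilution before recruiting. The surviving fraction of the effect is R = Σ w_b × λ^(b−1), with w_b the proportion of main pairs in block b and λ the fraction carried into each successive block. Multiply recruitment by about 1/R². Try λ = 0.7 and 0.45, since the true rate is uncertain. With equal thirds, these roughly double and triple the target.

3. Include later main pairs only when they raise R/√(τ² + p(1−p)/n), because added precision may not repay the dilution. Here n is the number of main pairs. Take p, the mean selection proportion, and τ², the variance of true proportions within groups, from pilot data.

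4. Register the first-block comparison as primary, since the effect should be strongest there. When main pairs occupy several blocks, counterbalance items so that package differences cannot mimic fading. Fit a mixed-effects logistic regression containing group, block and their interaction. Number blocks from zero in this regression so that the group coefficient describes the starting effect. For computational models, scale the mood parameter by λ^(b−1) and compare the fit with λ fixed at 1.

5. Graph the group gap in selections across and within blocks. Worry ratings cannot show that it lasted, and the figures above are only thinly supported planning guides.

6. Reconsider the order when circumstances differ. Distribute main pairs throughout if the time course is the question or piloting shows a steady effect. Pilot blocks much longer than 30 trials, as well as tasks with feedback, where learning can make effects accumulate.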